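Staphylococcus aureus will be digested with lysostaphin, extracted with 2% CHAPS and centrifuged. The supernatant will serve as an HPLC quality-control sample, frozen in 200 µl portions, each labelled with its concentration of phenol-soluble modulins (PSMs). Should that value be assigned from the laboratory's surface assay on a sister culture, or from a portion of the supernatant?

Debris is removed before measurement here, which misleads whenever the removed material carries analyte and the remainder is taken to represent the original sample. Charge-based enrichment of aortic proteoglycans, for example, leaves out fragments lacking sugar chains, and so understates their presence in the tissue. Likewise, this lysate yields less PSM than a CHAPS wash of intact cells, possibly through adsorption to released proteins or lipids. It cannot give a cell-associated total, and surface measurements need intact cells.

The label, however, describes only the liquid in the tube. Peptide lost with the debris is properly excluded, and the sister culture's figure would describe a different material. Prepare the lysate as planned, assay a thawed portion against N-formylated standards, and record that concentration.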